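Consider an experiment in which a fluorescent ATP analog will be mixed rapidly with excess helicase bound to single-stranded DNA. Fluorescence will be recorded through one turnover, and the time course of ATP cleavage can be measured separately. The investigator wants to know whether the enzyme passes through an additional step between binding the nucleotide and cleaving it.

A step produces a visible phase only if it changes the total fluorescence, and one analog can miss a phase that another shows.

Question 1. Would a lone fast rise exclude an additional step?

It would not. PcrA has a slow rise with deac-aminoATP that is not apparent with mantATP, although the supporting evidence is limited. A fall in signal as product departs may offset the rise. Alternatively, the labels may respond to different changes.

Question 2. What should follow such a trace?

Confirm that hydrolysis occurs. Then mix the enzyme-DNA complex with a range of labeled diphosphate concentrations, each in large excess, and fit kobs = kon[diphosphate] + koff. Verify koff with an unlabeled ADP chase and take Kd = koff/kon. Estimate the share of product retained as [E]/([E] + Kd), using the enzyme concentration after mixing. If much would leave, repeat the turnover with a hydrolyzable analog whose diphosphate is held more tightly. If almost none would leave, masking is unlikely, but a different label is still worth trying.

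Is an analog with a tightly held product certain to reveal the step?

No. This approach works for PcrA, but a label can stay bound and sense nothing. Nor is there an established minimum retention, though roughly two-thirds suffices for RecD2.

Question 3. If a slow rise appears, how is its position determined?

Check that its rate stays constant as enzyme concentration changes. With mant, check that it also occurs with the single isomer 3′-mant-2′-deoxyATP. Measure cleavage by quench-flow and phosphate release by biosensor. Agreement among the rates leaves the order open, since quick cleavage must wait for any slow step before it. Therefore run ATPγS bearing the identical label, and verify that hardly any is hydrolyzed during the recording. Place the step before cleavage if the rise remains, and leave its position unassigned if it does not.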